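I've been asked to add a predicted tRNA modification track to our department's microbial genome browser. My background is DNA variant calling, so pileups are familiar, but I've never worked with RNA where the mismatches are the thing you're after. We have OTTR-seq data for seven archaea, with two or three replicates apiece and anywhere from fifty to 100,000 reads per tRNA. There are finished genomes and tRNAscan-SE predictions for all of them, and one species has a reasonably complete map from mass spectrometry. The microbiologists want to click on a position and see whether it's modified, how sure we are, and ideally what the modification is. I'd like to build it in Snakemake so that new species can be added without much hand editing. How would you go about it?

I'd wrap an existing tRNA aligner in Snakemake, add a simple statistical caller, and calibrate on your mass spec species. Start with tRAX, which takes tRNAscan-SE output. Try mim-tRNAseq if heavily modified reads map poorly.

1. Drive everything from a sample sheet listing species, genome, annotation and reads.
2. Build mature references with introns removed, CCA added where missing and identical genes collapsed. Keep a lookup between genomic coordinates and standard tRNA numbering.
3. Trim according to your OTTR adapter and UMI design, then align permissively. Skip the usual MAPQ filter, which discards reads shared between similar tRNAs.
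4. Count mismatches, deletions and stops. Test mismatches against a beta-binomial background per library and reference base. Start with 50 reads per position and 5% FDR in two replicates, flagging shallow calls as provisional. For high confidence, also require over 10% mismatch at G/C or 5% at A/U, because G/C background in archaeal OTTR-seq often exceeds 5% and can still pass that test. Check these starting cutoffs against your own background, and label weaker significant sites moderate-confidence.
5. Infer identity from position, base and mismatch pattern, such as m1G at 37. Tune on some of the mass spec map and test on held-out tRNA families.
6. Export bigBed with rate, depth, likely identity and a confidence tier, rating detection and identity separately.

Show "insufficient coverage" and "no signal" as distinct states, and never label either "unmodified", because pseudouridine, m5C and most ribose methylations are invisible here. Mismatch rate isn't the fraction modified, either. Check sites with nearly 100% of one substitution against DNA reads, since they may be strain variants.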